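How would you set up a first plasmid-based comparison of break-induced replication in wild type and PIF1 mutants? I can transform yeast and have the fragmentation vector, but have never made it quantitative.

I'd split each batch of competent cells between linearized fragmentation vector and a circular plasmid with the same marker, then compare the ratio of colonies between strains. The circle corrects for differences in transformation efficiency. Use one CEN/ARS plasmid without telomeric sequence for every strain, such as pRS316 for a URA3 vector. A circular ARS version of your vector looks like a closer match, but it can give few or no colonies in pif1-m2, probably because of its telomere seed. That leaves the ratio undefined or inflates it, which can hide a defect. Other PIF1 alleles may differ, so test it against pRS316 before relying on it in those.

Use isogenic wild type, pif1-m2 and rad52 as the background control, adding pol32 if you have it. The pif1-m2 allele preserves mitochondrial function but probably retains some nuclear activity, so expect a partial defect. The deletion gives a stronger test, but it goes petite and needs a petite wild type for comparison.

Digest enough vector for the whole series, cutting between the targeting sequence and telomere seed, then check completion on a gel, purify and quantify. Grow cells to OD600 0.6 to 0.8 and use about 10⁸ per lithium acetate/PEG transformation, with 1 µg linear DNA, 100 ng circle or no DNA. Heat shock for 30 minutes at 42°C. Initially, plate 10% and 90% of the linear reaction and 1% and 10% of the circular one. Count after three to four days at 30°C, aiming for 50 to 300 colonies, and check again two days later for slow growers.

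Calculate colonies per microgram, corrected for the fraction plated, and divide linear by circular. Run at least three independent cultures on different days, ideally with two mutant isolates, and compare log ratios with the same day's wild type. Report the raw yields too, so that a shifting denominator is obvious.

Finally, check about ten colonies per strain, because Pif1 loss favors new telomere addition, which can masquerade as BIR. PCR across the cut site identifies uncut or rejoined vector, while a pulsed-field gel probed for the vector shows whether you have the expected chromosome fragment.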